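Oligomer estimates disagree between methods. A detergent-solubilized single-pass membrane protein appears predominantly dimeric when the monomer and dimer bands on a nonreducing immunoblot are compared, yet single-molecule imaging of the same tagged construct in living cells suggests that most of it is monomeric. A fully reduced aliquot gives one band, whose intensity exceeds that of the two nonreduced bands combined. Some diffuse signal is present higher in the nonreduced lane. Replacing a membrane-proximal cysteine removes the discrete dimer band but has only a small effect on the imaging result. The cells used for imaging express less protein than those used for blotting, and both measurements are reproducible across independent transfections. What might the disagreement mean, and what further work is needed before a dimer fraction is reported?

The blot most likely overestimates the dimer. The stronger reduced band and diffuse signal suggest that, without reductant, monomer is trapped in aggregates, inflating the two-band ratio. Transfer or antibody binding may also differ between forms.

The membrane-proximal cysteine may also form disulfides during solubilization, and higher expression may drive real association. The mutant shows that the cysteine is needed for linkage, but says little about noncovalent dimers, which SDS usually disrupts.

First, treat intact cells with 20 mM N-ethylmaleimide, keep it in the lysis buffer, and compare with unblocked cells. Loss of dimer indicates oxidation during handling. Mixed dimers appearing when separately tagged cell populations are lysed together would confirm it.

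If smear survives blocking, run one lysate with 0, 1 and 5% β-mercaptoethanol, heated identically, with empty lanes between. About 1% can clear smear and restore monomer while sparing a transmembrane disulfide. Yours may be more accessible, so go lower if the dimer weakens. Quantify whole lanes against a reduced dilution series, and use a reducing second dimension to see how much monomer the smear releases.

If dimer persists, run both methods across matched expression levels, using surface biotinylation to exclude intracellular protein.

Imaging can also undercount. At 50% labeling, only a third of visible dimers carry two labels, so calibrate with known monomers and dimers bearing the same tag.

Report a cellular dimer fraction only after that correction, with its surface density. Describe the blot as showing a cysteine-dependent, dimer-sized species in extracts, state the reductant concentration, and use band ratios only to compare identically prepared samples.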